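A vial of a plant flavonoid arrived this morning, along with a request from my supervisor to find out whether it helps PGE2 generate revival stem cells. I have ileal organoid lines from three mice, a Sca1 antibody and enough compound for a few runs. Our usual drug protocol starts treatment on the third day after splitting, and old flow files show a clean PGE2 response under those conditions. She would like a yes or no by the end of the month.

The choice that matters most is how old the cultures are when the flavonoid goes in. Our usual wait gives a tidy baseline because the YAP activity that follows splitting dies down after about three days. But YAP drives the revival state. If this compound keeps YAP active without being able to switch it on, waiting could erase its effect. The old files only tell me that PGE2 can act late, and it can do so when an enhancer no longer does.

I will therefore plate fragments on Day 0 and give flavonoid or solvent on Day 1. On Day 2, I will replace the treatments and add 500 nM PGE2 to half of the wells, or less if that dose saturates our lines. On Day 3, I will dissociate everything and count Sca1+ cells as a percentage of live cells. Solvent wells plated at the same time will capture the background from splitting.

I also want wells with 500 µM melatonin, alone and with PGE2. If that reference fails to potentiate, I cannot trust a negative for the flavonoid.

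For each mouse, I will work out (both − PGE2 only) − (flavonoid only − solvent). A repeatably positive answer means more than additivity, which I will follow with Clu qPCR. I will judge toxicity with a death dye, since poorly budding organoids might simply be resting.

Spare untreated wells will be stained for nuclear YAP every day until Day 4, so I can see whether I dosed ahead of the fall. My next run will set Day 1 against Day 3 addition with identical exposure lengths, measuring active YAP and its targets too.

I should stay modest about mechanism. The precedent is one compound at a high concentration, and this flavonoid could act another way. Still, I will not tell her no on the basis of late dosing alone.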